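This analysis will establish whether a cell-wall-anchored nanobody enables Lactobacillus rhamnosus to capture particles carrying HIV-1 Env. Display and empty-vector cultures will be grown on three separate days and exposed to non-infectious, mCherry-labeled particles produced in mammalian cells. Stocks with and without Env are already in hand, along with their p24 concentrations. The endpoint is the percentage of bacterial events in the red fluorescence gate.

Conventionally, Env-deleted signal is subtracted, but this understates capture because those particles can be the stickier type on lactobacilli. Bacterial lectins probably recognize their producer-cell glycoproteins.

All binding reactions will therefore use equal p24 in PBS containing 2% BSA and 50 mM methyl-α-D-mannopyranoside. Because this remedy has had little testing, parallel sugar-free tubes will check that it cuts background to roughly a quarter or less without weakening capture. We will report all four strain and particle combinations. The primary estimate will be display minus empty-vector positivity with Env-bearing particles.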